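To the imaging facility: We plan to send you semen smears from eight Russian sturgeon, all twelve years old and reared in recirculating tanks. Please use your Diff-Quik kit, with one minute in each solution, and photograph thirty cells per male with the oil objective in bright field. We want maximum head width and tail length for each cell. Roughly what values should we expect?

Thank you for including the schedule. You are asking for the dimensions of an object after it has passed through several solutions, and those need not be the dimensions it started with. A preparation can change some parts while failing to reveal others, and a fixation step is no guarantee against this.

With your species, a minute per Diff-Quik solution produces markedly swollen heads and only faint tails. Your widths would be too large, although we can't say by how much, and your tails could read short wherever we lost sight of the tip. The cause of the swelling is unknown.

A different schedule is unlikely to help. The standard dips swell heads without showing tails, while five seconds per solution spares the heads but leaves tails barely visible. Plain eosin has much the same drawback.

We suggest Spermac, which shows both structures at sizes close to electron microscopy values. We would fix for 5 minutes, dry at 37 °C for 15 minutes, and stain for 1 minute each in A, B and C, washing in tap water after each. As a rough guide from limited reference material, expect heads about 1.3 µm wide and tails about 54 µm long, including the midpiece. We would inspect a few slides for rounded heads and missing tips before staining the remainder.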